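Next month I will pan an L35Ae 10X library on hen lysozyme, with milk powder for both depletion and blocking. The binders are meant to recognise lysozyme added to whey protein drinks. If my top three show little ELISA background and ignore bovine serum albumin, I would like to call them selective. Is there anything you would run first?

Run all three against purified bovine α-lactalbumin, alongside lysozyme and albumin. It is lysozyme's homologue in milk, and despite depletion, binders selected your way can bind its immobilised, calcium-depleted form about as tightly as lysozyme. Albumin misses this, and low background is no assurance. Other forms might behave differently, so match the calcium and folding state in your drinks. Compare affinities by surface plasmon resonance at 0.078–10 µM binder, then check whether native α-lactalbumin, up to about 100 µM, competes in a milk-free lysozyme ELISA. Call a clone selective only if it discriminates well enough against the form in your drinks.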